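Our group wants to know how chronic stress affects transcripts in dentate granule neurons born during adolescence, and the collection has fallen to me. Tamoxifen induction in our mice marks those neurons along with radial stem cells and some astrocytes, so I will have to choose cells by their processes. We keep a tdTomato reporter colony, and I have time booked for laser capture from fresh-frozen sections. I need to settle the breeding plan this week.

I should cross our driver to a Cre-dependent ChR2-YFP line. With YFP fused straight onto a multipass channel, both the soma and its dendrites remain visible in a dried, cleared section. The convenient tdTomato cross would give me a soluble label that disappears on thawing and air-drying. It can mark somata if I embed fresh and keep sections frozen until rapid dehydration, and I would pilot that first if somata were enough. Whether that handling preserves dendrites is unknown.

I will tune tamoxifen toward 10% labeling and judge it in unfixed tissue on the capture microscope, since the support for the fusion is only qualitative. Sections of 10–12 µm will dry for five minutes, then get half a minute each in 75%, 95% and 100% ethanol and a minute in xylene. Working quickly at 40×, I will gather 100–300 somata per sample, lyse batches within the hour, pool them and amplify for qPCR.

Cell-type markers and reporter mRNA relative to unlabeled neighbors will tell me whether I picked correctly. Because the channel might itself affect expression, stressed and control mice will both carry it.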